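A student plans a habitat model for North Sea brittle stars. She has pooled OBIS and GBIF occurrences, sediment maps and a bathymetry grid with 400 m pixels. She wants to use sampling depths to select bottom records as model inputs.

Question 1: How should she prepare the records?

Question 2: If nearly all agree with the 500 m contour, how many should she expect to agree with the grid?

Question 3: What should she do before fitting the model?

Answer 1: She should flag below-seafloor records instead of deleting them, withholding them from the bottom set. She should check the contour first, then each pixel, allowing for reported depth accuracy.

Answer 2: Contour agreement says little. In pooled northern European data, very few fail that check, yet about half of records with depths lie below their pixel's seafloor.

Answer 3: Since labs obtain different results, she should count brittle stars and any other taxa in a random sample with depths, before and after pixel filtering. She should then report the two checks' losses separately with her model.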